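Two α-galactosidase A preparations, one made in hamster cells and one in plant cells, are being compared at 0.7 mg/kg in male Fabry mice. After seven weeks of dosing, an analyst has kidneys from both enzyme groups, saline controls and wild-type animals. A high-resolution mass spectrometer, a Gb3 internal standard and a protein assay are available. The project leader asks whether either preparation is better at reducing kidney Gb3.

A quick comparison of total Gb3 could call these enzymes nearly equal even if one leaves twice as much responsive substrate.

**Question 1. How can a total hide such a difference?**

Infused enzyme lowers non-hydroxylated Gb3 in mouse kidney but leaves the mono- and di-hydroxylated forms almost unchanged. Imagine 200 units in an untreated kidney, of which 100 resist treatment. Enzymes leaving 8 and 16 responsive units give totals of 108 and 116. A ratio of 2 has become about 1.07.

**Question 2. How should the analyst measure and compare the groups?**

She scans protonated ions over m/z 750–1600 and extracts them within 2 ppm, covering chains of about C16 to C26 and their unsaturated forms. Ordinary d18:1/16:0 Gb3, at neutral mass 1023.67, is non-hydroxylated, and its counterparts lie 15.9949 and 31.9898 Da higher. Sodium adducts would need care, since potassium adducts imitate hydroxylation within 0.021 Da.

Using pooled extracts from saline and treated kidneys, she settles the species list and classifies it by structure in advance. She quantifies each species against the standard, corrects for protein and adds up each class in each animal.

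The deciding comparison uses only the non-hydroxylated sums. For groups A and B, the geometric mean ratio is exp(mean ln A − mean ln B), reported with its confidence interval. She also presents 100 × treated/saline for all three classes and the total.

**Question 3. What must she check before drawing conclusions?**

The pattern rests on little evidence, and the gain in discrimination is so far a mathematical expectation. She therefore confirms that hydroxylated Gb3 remains near saline, highlights any decrease, and tests chain length and unsaturation as rival explanations. If both responsive sums have reached the wild-type baseline, a lower dose is needed. Finally, leftover hydroxylated Gb3 means the kidney is not cleared, although it cannot tell her whether the cause is slow hydrolysis or inaccessible cells.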